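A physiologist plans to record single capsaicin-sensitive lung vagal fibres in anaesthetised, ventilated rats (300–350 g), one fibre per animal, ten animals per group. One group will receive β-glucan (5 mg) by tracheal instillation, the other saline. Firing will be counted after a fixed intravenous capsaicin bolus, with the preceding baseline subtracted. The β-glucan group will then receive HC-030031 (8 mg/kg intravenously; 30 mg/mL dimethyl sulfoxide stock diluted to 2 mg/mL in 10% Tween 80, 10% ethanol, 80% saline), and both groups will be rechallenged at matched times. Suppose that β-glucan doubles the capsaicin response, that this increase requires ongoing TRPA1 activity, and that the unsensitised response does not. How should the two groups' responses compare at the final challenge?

Capsaicin excites these fibres through TRPV1, whereas HC-030031 blocks TRPA1, so the drug should remove only the added sensitisation. Could its solvent dampen firing too? The 4 mL/kg injection delivers roughly 0.3 g/kg each of ethanol and dimethyl sulfoxide, which after distribution are far below concentrations that block conduction. The Tween may briefly lower blood pressure, but it is unlikely to halve a response to a direct agonist.

The two groups should therefore respond about equally at the final challenge. The β-glucan group should fall from twice the control response to approximately the control level, still firing a clear burst, while the saline group stays essentially unchanged.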